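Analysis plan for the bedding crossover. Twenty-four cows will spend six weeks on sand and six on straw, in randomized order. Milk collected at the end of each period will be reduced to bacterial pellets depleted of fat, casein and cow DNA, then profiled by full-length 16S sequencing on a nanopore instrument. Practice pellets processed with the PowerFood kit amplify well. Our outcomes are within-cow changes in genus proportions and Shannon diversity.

The conventional extraction relies on bead-beating alone, which can understate Staphylococcus, Streptococcus and diversity while giving ample amplicon. Longer reads cannot recover DNA left inside cells, and pairing within cows does not reliably cancel the distortion.

All pellets will therefore be digested first. Each will receive 450 µL Solution MBL containing 100 U mutanolysin and lysozyme, which we fix at 25 µg/mL final, for 30 minutes at 37 °C. We will add 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C, shaking both incubations at 350 rpm. Ten minutes at 70 °C, beating and column purification will follow.

Because harder beating is not necessarily more accurate, we will compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s on a digested whole-cell mock containing staphylococci, streptococci, Gram-negatives and Corynebacterium. The setting closest to its known composition will be used throughout.

Since findings vary between laboratories, we will also extract replicate portions of pooled milk with and without digestion, judging profile differences against replicate variation before analysing bedding effects.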